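Channel blockers are meant to reveal how much calcium each channel type admits into a neuron's dendrites. But blocking N-type channels also broadens the voltage spike, letting more calcium through other types. Investigators must therefore record the local spike under each drug.

The general difficulty is that a tool aimed at one part of a response can alter the stimulus driving all of it.

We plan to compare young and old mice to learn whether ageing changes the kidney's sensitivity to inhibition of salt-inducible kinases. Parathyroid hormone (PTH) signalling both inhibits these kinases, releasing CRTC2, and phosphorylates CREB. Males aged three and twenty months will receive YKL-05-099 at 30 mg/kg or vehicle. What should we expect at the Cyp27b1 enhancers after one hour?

This design also assumes that the stimulus holds still under the drug, and any shift would be read as a property of the target. PTH is our spike, and enhancer occupancy our calcium signal. Should the drug release more hormone at one age, those kidneys would falsely appear more sensitive.

Expect CRTC2 recruitment, possibly with a severalfold phospho-CREB gain, but no predictable age difference. This downstream inhibitor can raise PTH, probably producing that hormone-sized gain. Results elsewhere vary, so check at both ages.

1. Track PTH and the suppressor FGF23 from 30 minutes to 24 hours, including one and three hours.
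2. Run the unrelated inhibitor SK-124 alongside, confirming CRTC2 recruitment without a PTH rise.
3. Include injected PTH, starting with a 30-minute harvest.
4. Treat an age difference as probably on-target only if both inhibitors show it.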